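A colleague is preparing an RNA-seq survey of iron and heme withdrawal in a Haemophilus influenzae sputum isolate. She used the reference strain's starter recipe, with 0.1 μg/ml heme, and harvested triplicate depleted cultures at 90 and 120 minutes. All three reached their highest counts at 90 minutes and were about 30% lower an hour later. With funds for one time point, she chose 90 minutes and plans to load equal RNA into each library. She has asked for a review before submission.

Harvesting at the highest viable count is the usual safeguard, but it assumes that cells able to form colonies also give dependable RNA. In heme-starved H. influenzae, total RNA and individual messages can already vary too much for Q-PCR at that point, probably because internal heme runs short before viability falls. Sequencing would start from the same material, and equal loading cannot restore consistent transcript proportions. The modest later loss therefore puts both harvests in question.

I recommend holding the libraries and correcting the starter first.

1. Grow starters for two hours at 37°C in brain heart infusion with 10 μg/ml NAD and a range of heme levels that includes 0.1 and 2 μg/ml. This is the change most likely to help, since sensitive strains need about 2.

2. Wash once with phosphate-buffered saline containing 0.1% gelatin. Inoculate about 2 × 10⁷ CFU/ml into broth with NAD, 150 μM deferoxamine and no added heme.

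3. Plate every 30 minutes until well past the final harvest, for example to 180 minutes. Any repeatable decline counts against the samples before it.

4. Measure total RNA and target transcripts from independent cultures at each harvest, including the first.

5. Use Q-PCR to verify that hitA, tbp1 and hxuC are induced at least severalfold, and subside when iron and heme are restored, while ompP2 stays constant. Fold change is 2^(−ΔΔCt), with ΔCt being target minus gyrA Ct and ΔΔCt being depleted minus replete ΔCt.

6. Sequence cultures from the lowest starter level that passes the viability, yield and regulation checks.

The evidence for this RNA failure is only qualitative, so a 30% fall does not tell her how noisy the stored extracts are. Step 4 will show her how reproducible the old recipe is in this isolate.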